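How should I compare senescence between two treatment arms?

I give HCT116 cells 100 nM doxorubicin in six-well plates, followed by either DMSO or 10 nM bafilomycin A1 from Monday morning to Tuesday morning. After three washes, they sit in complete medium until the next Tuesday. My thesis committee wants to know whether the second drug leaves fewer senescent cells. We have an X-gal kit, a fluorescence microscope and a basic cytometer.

Most people would reach for the kit, trusting the washes and the week of recovery. However, the enzyme it detects is lysosomal, and staining can still be almost absent that long after bafilomycin. Large, p21-rich cells would go uncounted, so leave blue color out of your criteria.

On the cytometer, run ethanol-fixed cells stained with propidium iodide and RNase. Anchor 2C on untreated cells, keep giant singlets, and calculate the share above 4C. Multiply by cells per well too, because bafilomycin can raise that share simply by holding back diploid regrowth.

DNA content is only a proxy, so confirm arrest under the microscope. After a 24-hour EdU incubation, count unlabeled cells that are larger and brighter for p21 than 95% of untreated cells.

Use the kit on separate wells as a check, since support for this approach comes chiefly from a single line and dose. If it agrees with imaging in the DMSO arm but collapses alone after bafilomycin, tell your committee that assay interference is the likely explanation.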